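Single-cell organoid assays are meant to measure how many mammary cells are progenitors. Scoring only visible growth overlooks those that make small clones, so a population with modest output seems to contain fewer progenitors. Replating the empty-looking wells exposes the undercount.

Metabolite software has the job of inferring a compound's mass from several related ions. On some instruments, its default intensity filter retains the strong main ion and removes the weak companions. Detection looks healthy while mass assignment fails. In both cases, success with conspicuous examples conceals the loss of another class.

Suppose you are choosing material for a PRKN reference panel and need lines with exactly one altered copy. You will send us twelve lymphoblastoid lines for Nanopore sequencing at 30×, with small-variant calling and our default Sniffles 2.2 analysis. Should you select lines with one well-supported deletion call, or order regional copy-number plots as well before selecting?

Selecting on a single call treats everything unlisted as absent. Where a threshold comes before inspection, that assumption favours whatever passes easily. The reported deletion is your visible organoid or main ion. The overlooked companion would be a deletion over 50 kb whose uneven coverage fails the caller's depth requirement. Your panel could then certify a line with two altered copies as having one.

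We recommend the plots. Default Sniffles can get one large deletion right and omit a larger one on the other allele, so the genotype is undetermined until depth is checked. Request PRKN plus a few megabases on each side, and a rerun with `--long-del-coverage 1.5`. This setting is permissive, so new calls need depth and junction support.

Disabling a filter restores many weak ions, but large gains can remain uncalled even after tuning and realignment. Look for depth near 1.5 or 2 times baseline. Accept a line only when its remaining exons have normal dosage and neither relaxed nor small-variant calling finds a credible second variant.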